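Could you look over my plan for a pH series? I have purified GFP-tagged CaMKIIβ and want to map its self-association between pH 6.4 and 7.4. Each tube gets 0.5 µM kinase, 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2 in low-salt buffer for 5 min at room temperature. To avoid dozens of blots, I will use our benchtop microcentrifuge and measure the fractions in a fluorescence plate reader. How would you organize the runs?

Book an ultracentrifuge for the separation. At around 16,000 × g, most β clusters remain in the supernatant, probably owing to their small size or loose packing. Your reader would count them as free kinase, and the curve could look flat despite real clustering.

First, give the stock 45 min at 100,000 × g and 4 °C, and keep the supernatant. Set up your series from that, adding a non-induced tube to every run (pH 7.4, EGTA, and no calcium, calmodulin or ADP).

Next, spin identical volumes for **30 min at 100,000 × g and 4 °C**. Resuspend the pellets and bring all fractions to the same volume, buffer and pH, since acid dims GFP. After subtracting blanks, plot pellet fluorescence over total fluorescence, and show the control fraction and the fold increase too. The control accounts for free holoenzyme brought down by the harder spin.

Pilot pH 6.4 and the control before doing the whole series, because these settings are not optimized for your tag or rotor. If the control is mostly in the pellet, inspect the stock and reduce the spin time.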